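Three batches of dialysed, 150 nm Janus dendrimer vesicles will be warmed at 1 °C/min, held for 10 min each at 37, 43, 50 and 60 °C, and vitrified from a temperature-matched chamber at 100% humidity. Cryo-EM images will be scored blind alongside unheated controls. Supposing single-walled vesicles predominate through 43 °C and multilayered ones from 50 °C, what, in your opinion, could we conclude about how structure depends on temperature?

The main question is whether restructuring keeps pace with heating. Going from 43 to 50 °C takes seven minutes, followed by a ten-minute hold. By rough comparison, a small sample equilibrates thermally within a minute, headgroup hydration adjusts in far less than a second, and 150 nm vesicles at an assumed 1 mg/ml collide tens of times per second. Fusion or wrapping could be much slower, so a longer hold might lower the apparent onset. However, little conversion after about 26 minutes at 37–43 °C, followed by majority conversion within another 17, is poorly explained by elapsed time alone. Persistence through a further 20 minutes to the end of the 60 °C hold also argues against a fleeting intermediate.

Grid preparation is unlikely to create the layers. The matched, saturated chamber limits cooling and evaporation, and vitrification takes roughly a millisecond or less, too little time to rebuild whole vesicles.

Provided the unheated controls remain single-walled, the supported conclusion is that heating drives a change from unilamellar to multilamellar vesicles, with the crossover between 43 and 50 °C on this schedule. Headgroup dehydration favouring membrane adhesion is a plausible cause. The series does not establish sharpness, reversibility or an equilibrium transition temperature.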